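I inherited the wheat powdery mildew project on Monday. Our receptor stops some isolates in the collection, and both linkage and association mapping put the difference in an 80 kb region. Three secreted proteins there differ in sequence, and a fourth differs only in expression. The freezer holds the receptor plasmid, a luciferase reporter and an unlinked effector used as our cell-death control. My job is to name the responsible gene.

That control effector deserves a look. If colonising isolates express it intact, why aren't they stopped? The region could encode a suppressor. Agreement between the maps doesn't argue against that, because both are blind to an effector that never varies. Testing receptor and candidate in pairs could then give me four misleading negatives.

I'll keep all four genes and clone blocked and colonising alleles without signal peptides. Once receptor plus effector kills my wheat protoplasts, each allele goes in twice on the same plate, with receptor only and with receptor plus effector. I'll hold the effector dose steady, top up with neutral plasmid and repeat everything without receptor.

Rescue is (S − D)/(B − D), where S is luminescence with all three components, D is receptor plus effector, and B is receptor alone. I'm looking for even partial rescue specific to the colonising allele, within a preparation and without baseline changes. The fourth gene's identical proteins should behave alike, so there expression must track colonisation. Receptor-dependent death from only a blocked allele would mean recognition. Any hit must then fit the collection's phenotypes.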